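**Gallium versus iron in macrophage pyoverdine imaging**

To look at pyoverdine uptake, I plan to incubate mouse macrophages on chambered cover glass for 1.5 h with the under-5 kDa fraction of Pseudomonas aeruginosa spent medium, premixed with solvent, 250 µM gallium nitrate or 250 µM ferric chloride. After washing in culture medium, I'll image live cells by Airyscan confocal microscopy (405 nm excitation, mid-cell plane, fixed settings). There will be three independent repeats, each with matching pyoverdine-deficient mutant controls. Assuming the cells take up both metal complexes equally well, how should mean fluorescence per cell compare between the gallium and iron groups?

I start with what each metal does to the chromophore, since equal uptake needn't mean equal light. Ferric iron has a partly filled d shell and quenches pyoverdine almost completely when bound. Gallium occupies the same site but has a filled d shell, so its complex stays fluorescent and is typically brighter than free pyoverdine. It also excites well at 405 nm. I'd expect 250 µM metal to cover most or all of the pyoverdine in ordinary spent medium.

Could pyoverdine stuck to the outside of the cells mislead me? The mutant controls wouldn't reveal it, but pyoverdine is water-soluble, the cells are washed, and a mid-cell confocal section would show surface material as a rim, distinct from internal puncta or cytoplasmic signal. It would have to dominate the cell's fluorescence to be mistaken for uptake, which seems unlikely. Even then, the surface iron complex would be dark and the gallium complex bright, so the ranking would hold.

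I also wonder whether the cells could strip iron from the complex and restore its fluorescence. Reduction or endosomal acidification might release a little, but the complex is extremely stable, and acidic conditions also dim free pyoverdine. Most of the iron would have to come off within 1.5 h to approach the gallium signal, and I wouldn't expect that.

So I expect mean fluorescence per cell to be much higher with gallium than with iron. The iron group should sit at or near the autofluorescence of its matching mutant control, while the gallium group should be clearly above its own control and probably at least as bright as the solvent group. I would read that difference as quenching by iron, and would not take the dark cells as evidence that iron blocks uptake.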